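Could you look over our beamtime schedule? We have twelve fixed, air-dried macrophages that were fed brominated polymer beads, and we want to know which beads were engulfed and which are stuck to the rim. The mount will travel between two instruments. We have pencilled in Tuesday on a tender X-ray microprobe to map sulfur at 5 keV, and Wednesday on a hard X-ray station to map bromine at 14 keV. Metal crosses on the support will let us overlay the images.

Swap the days, and finish all twelve bromine maps before any of those cells sees 5 keV. Even fixed, dried cells can shrink during a low-energy scan. On your schedule, beads on the rim could be carried inward and look engulfed against Tuesday's outline. The crosses would still align perfectly, because they follow the support and cannot correct deformation of a cell.

Photograph the macrophages before you travel, and reserve extras for focusing and dwell tests. At the hard X-ray station, save full spectra so that you can extract zinc as well as bromine. At the tender station, use the shortest dwell that shows a clear sulfur edge, then take new photographs and compare dimensions.

Fit the spectra, align on the crosses and compare the sulfur and zinc edges. If they disagree by more than about one beam width, score the beads against zinc or your original photograph.

Experience differs between laboratories, so your cells may hold their shape. Map one extra cell twice at 5 keV to find out.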